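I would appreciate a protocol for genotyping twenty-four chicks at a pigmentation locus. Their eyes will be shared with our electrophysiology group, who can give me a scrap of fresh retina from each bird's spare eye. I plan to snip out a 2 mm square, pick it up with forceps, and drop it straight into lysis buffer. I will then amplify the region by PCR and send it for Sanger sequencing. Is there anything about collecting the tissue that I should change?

Your collection plan is fine. Your electrophysiology colleagues have reason to be fussier, because corners of living chick retina tend to start spreading depression, and minor injury triggers it too. Such a wave can suppress light responses across a piece, which is why a rounded outline and a spoon transfer are the default for recording. Your sample goes directly into lysis buffer, and a wave cannot alter its DNA sequence. Squares and forceps will give you the right genotype.

Spend your care on sample identity and carryover instead.

1. Label a tube for each bird before dissection, and match each eye to its tube as you receive it.
2. Cut the square in a clean dish. Leave behind as much dark pigment epithelium as you conveniently can, since melanin can inhibit PCR.
3. Put the tissue into the buffer and check that it is submerged. Use a fresh blade and decontaminated forceps for the next bird.
4. Digest and purify the DNA according to your kit's instructions, carrying a tube without tissue through the same procedure.
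5. Measure the DNA concentration and dilute each sample to the range recommended for your polymerase.
6. Run the PCR with that extraction blank, a no-template control and, if you have one, a sample of known genotype.
7. Check on a gel that the samples give a single band of the expected size and that the blanks give none.
8. Clean up the products and sequence them in both directions. Inspect the traces at the variant position, where a heterozygous substitution should appear as two overlapping peaks.

Keep the remaining DNA frozen so that you can repeat any ambiguous call without needing more tissue. Go ahead and cut the squares as you proposed.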